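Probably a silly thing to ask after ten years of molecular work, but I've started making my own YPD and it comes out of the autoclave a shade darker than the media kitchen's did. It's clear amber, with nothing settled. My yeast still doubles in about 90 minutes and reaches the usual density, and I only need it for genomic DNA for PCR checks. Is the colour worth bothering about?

No, your YPD is fine, so carry on using it. Clear amber is normal, and a 90 minute doubling time with the usual final density is just what healthy yeast should give you. The colour won't matter for genomic DNA or PCR, since you pellet the cells and discard the medium before extracting.

The darkening comes from glucose reacting with amino groups in the peptone and yeast extract during heating, the same Maillard reaction that browns toast. The media kitchen probably adds its glucose after autoclaving, or uses a cycle that keeps the medium hot for less time. Brands and lots of peptone and yeast extract also differ in colour, so you might not match theirs even with an identical method.

If you ever want paler or more consistent batches, say for careful growth comparisons, either of these will help:

- Add the glucose separately, which makes the biggest difference. For a litre, autoclave 10 g of yeast extract and 20 g of peptone in 900 mL of water, then add 100 mL of sterile 20% glucose once it has cooled enough to handle.
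- If you use a premixed powder, keep to 15 to 20 minutes at 121 °C for bottles of up to a litre, and take them out as soon as it is safe to open the autoclave. You can also pass it through a 0.2 µm filter and skip the heat altogether.

I'd only remake a batch if it came out dark brown and smelled burnt, turned cloudy on the shelf, or gave noticeably slower growth. The one habit worth adopting is to blank your OD readings with the same batch that the cells grew in, because darker medium absorbs slightly more at 600 nm.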